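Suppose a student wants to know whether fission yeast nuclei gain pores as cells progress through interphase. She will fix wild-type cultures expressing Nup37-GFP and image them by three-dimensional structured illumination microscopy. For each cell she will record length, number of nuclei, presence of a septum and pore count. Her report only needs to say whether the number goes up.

**Question 1. When can the choice of tagged nucleoporin mislead someone counting pores, and does that apply here?**

In fixed fission yeast imaged this way, strains with different tags give reproducibly different counts, for reasons that remain unclear. Trouble arises when the tag changes along with the genotype or treatment, so that a marker difference can pass for a biological one. Her early and late cells all belong to one wild-type strain carrying Nup37-GFP, so no marker difference separates her groups. The interphase rise also appears with several markers, which makes any one of those sufficient for her question.

**Question 2. How should she collect and analyse the counts?**

She can follow the ordinary procedure. First, she grows an asynchronous culture, fixes it and images whole nuclei under constant acquisition settings. Next, she uses length, nuclear number and septation to order cells by stage, setting mitotic cells aside. She then detects pores with identical parameters in every nucleus and plots count against stage. Finally, she repeats this with independent cultures and examines the trend within each, since overall counts can shift between replicates.

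The quantity to plot is pores per nucleus. The nucleus grows during interphase, so dividing by its surface area would answer a different question. She needs neither a second tagged strain nor a calibration between markers.

**Question 3. What may she conclude if later cells have higher counts?**

She may conclude that pore number increases through interphase. Her axis should read "detected pores", because simulations suggest that this kind of imaging misses roughly 10–30% at ordinary densities. That limits any statement about the exact total, but her report concerns only the direction of change. She should go ahead with her Nup37-GFP strain and report the trend directly from the counts.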